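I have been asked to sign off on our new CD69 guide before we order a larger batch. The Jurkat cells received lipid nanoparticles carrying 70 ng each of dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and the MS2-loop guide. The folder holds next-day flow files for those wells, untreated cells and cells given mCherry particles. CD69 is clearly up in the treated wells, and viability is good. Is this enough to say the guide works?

Saying yes could credit the guide with activation that excess MS2-p65-HSF1 (MPH) causes without targeting. Neither control would reveal that, so these files are inconclusive. I need to start near 0.8 : 0.00625 : 1 by mass (dCas9-VP64 : MPH : guide). Using separate particles, I'll fix dCas9-VP64 at 80 ng and guide at 100 ng per 100,000 cells, then dilute MPH from 100 to 0.1 ng, including 0.6 ng and zero. Every dose gets a scrambled MS2-loop control. I'll keep the lowest dose that nearly maximises targeting minus scrambled while scrambled stays near untreated.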